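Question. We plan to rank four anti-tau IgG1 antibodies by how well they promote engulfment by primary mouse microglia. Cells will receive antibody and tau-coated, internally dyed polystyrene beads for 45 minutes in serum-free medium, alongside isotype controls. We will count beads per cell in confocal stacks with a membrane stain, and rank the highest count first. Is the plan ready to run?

Model answer. The obvious worry is material stuck to the surface, but the stacks and membrane stain distinguish inside from outside.

More subtly, entry is being inferred from what is present at the end. That fails when things also disappear at different rates between groups. Counts of ticks attached to a rodent, for instance, can hide completed meals, because latecomers replace those that drop off. With stained tau, disappearance means digestion: over hours, an effective IgG1 can leave microglia dimmer than control, while a version unable to bind Fcγ receptors leaves them brighter, probably through poor degradation.

Such a reversal requires a signal that cells can remove. Here the object counted is polystyrene, which lysosomes cannot digest, so a bead still counts whatever happens to its tau coat. More beads therefore means more engulfment. Run the plan as written, compare each antibody with its isotype, and put the highest count first.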